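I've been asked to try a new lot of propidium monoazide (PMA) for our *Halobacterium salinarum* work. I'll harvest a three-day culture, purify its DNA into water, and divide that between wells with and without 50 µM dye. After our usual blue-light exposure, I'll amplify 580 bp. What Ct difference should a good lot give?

PMA with this organism makes me think about access, since a sound reagent looks feeble if something stands between it and its target. RNA probes can miss transcripts in a tadpole's tail rod once healing has sealed it. In whole *Halobacterium*, the protein S-layer apparently hampers dye entry, and brine weakens the dye too, so dead cells shift only about 5 cycles.

That requires an envelope around the DNA, though, and mine will be purified. The S-layer will be gone, along with the brine, before any dye arrives. There is nothing for EDTA to open or sucrose to protect.

I'll treat the DNA in water as usual, and look for a shift above 10 cycles, running our old lot alongside to set the benchmark for this dye dose and amplicon.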